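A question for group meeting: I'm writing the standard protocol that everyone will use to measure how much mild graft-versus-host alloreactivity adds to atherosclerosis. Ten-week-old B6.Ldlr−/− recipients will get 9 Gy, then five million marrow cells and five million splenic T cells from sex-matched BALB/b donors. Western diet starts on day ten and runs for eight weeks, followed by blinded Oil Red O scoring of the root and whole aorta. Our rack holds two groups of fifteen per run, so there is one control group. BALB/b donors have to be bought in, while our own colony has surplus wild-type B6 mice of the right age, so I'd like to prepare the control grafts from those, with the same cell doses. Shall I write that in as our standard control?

A syngeneic B6 graft matches the irradiation, cell doses and handling while removing alloreactivity. Both donor strains have normal LDL receptors, and BALB/b shares H-2b with B6, so neither receptor status nor MHC haplotype argues against it.

After 9 Gy, however, the graft replaces the blood system, including the monocytes that become plaque macrophages. One group would build lesions with BALB/b leukocytes and the other with B6 leukocytes. These backgrounds differ in macrophage behaviour, T cell polarization and susceptibility to atherosclerosis, with BALB being relatively resistant. How much of that resistance would travel with the marrow is uncertain, and results from different labs are mixed, but donor background could mask or distort the effect of alloreactivity. Blinding and repeated runs cannot separate the two, and the rack has no room for a third group.

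The alternative is BALB/b marrow in both groups, with splenic T cells given only to induce disease. Mature T cells in the marrow could cause some alloreactivity in controls, but they can be depleted. Donor T cells also promote engraftment, so controls lacking them risk retaining more host cells. Irradiation, MHC matching and five million marrow cells should limit that risk, and it can be measured. Early T cell recovery will differ too, but that is a narrower difference than a different donor genome throughout the experiment. The extra purchase should be modest, since donors bought for spleens also supply marrow.

The surplus B6 mice should therefore not be the standard control, and confidence in that judgment is high. The protocol should give both groups five million T cell-depleted BALB/b marrow cells, adding the five million BALB/b splenic T cells only in the experimental group. In the first run, confirm comparable donor chimerism with a marker that distinguishes the strains, such as Ly9.1 on lymphocytes.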